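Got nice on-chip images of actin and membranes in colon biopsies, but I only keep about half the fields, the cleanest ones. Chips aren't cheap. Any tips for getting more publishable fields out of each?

The biggest gain usually comes from fixing whichever defect costs you most fields, so spend half an hour sorting your rejects into specks, dark patches, stripes and damaged tissue. Then start with the largest pile.

1. For specks, check the bare waveguide. If they appear there too, suspect the stain or coating. Co-staining with phalloidin and CellMask can leave bright actin-channel deposits, so if that's your pair, try phalloidin alone. If that clears them, stain adjacent sections on separate chips, unless you need fine colocalization. Otherwise, dilute the dyes fresh, spin the working solutions, block with 1% BSA before phalloidin and wash three times for 5 minutes.
2. Dark patches that look fine in epifluorescence mean poor contact, since the evanescent field reaches only about 100 to 200 nm. Plasma clean the chip, coat with fresh 0.01% poly-L-lysine, rinse well, and lay sections flat in one movement.
3. For stripes or uneven brightness, clean the input facet, scan the coupling over a wider range and average more frames. Keep tissue and sealant off the upstream waveguide where possible.
4. For folds and tears, use a fresh stretch of blade and trim the block face small. Colon mucosa often cuts better once surplus fat and embedding medium are gone.
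5. For cracks or bright rims, stain in a covered, humid box with enough liquid to keep the section submerged.

You can also fit more on each chip by placing several small sections across different waveguides, so they don't shadow one another. Check them in brightfield before staining, map the chip at low magnification and low power, and image the far-red channel first. Membrane dyes bind the chip too, so before recording that channel, bleach through the waveguide until the off-tissue background levels off. Trial staining changes on coated coverslips, but test speck fixes on a chip.

Reuse may save the most money. Seal with removable silicone, soak the coverslip off soon after imaging, and clean in warm 1% Hellmanex for 10 minutes, followed by plenty of water and isopropanol.

Keeping half is reasonable for illustrations. For measurements, set technical exclusion rules beforehand and report how many fields you dropped, because inflamed or mucus-rich areas may adhere worse and get selected out.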